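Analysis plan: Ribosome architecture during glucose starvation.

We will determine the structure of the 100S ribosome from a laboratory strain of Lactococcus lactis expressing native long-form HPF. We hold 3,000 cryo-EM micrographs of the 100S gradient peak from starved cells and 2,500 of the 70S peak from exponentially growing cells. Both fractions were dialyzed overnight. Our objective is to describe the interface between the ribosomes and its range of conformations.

Both datasets will be searched for dimers. Assigning the 70S images to a negative control could discard many true particles, because monomers bearing dimeric HPF probably bind vacant ribosomes after fractionation. Any dimer-free reference will instead come from a strain without the HPF dimerization domain.

Support for this expectation is limited to one protocol, so we will first annotate 50 micrographs per dataset. From dimer counts D and monomer counts M, we will report 2D/(2D+M), without interpreting it as a cellular proportion.

These annotations will also benchmark automated picking. A dimer has little mass at its middle, so picks may be miscentered and monomers may survive classification. In that event, we will pick by hand.

Accepted classes must show a reproducible 30S–30S junction, with rotations of tens of degrees permitted between classes. Particles will retain source labels during joint classification and will be combined only where the sources intermingle. Final refinement will use soft masks on individual subunits, since motion between partners blurs the whole dimer.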